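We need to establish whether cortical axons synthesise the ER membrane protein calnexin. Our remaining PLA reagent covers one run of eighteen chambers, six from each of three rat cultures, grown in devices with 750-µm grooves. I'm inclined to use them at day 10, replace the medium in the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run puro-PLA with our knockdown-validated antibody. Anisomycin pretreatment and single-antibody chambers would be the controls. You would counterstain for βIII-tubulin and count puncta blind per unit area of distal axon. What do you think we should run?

Puromycin in all four reservoirs would label the somata as well as the axons. Diffusion over 750 µm in 15 minutes should contribute little, but fast transport could just cover that distance, so some distal signal might be imported. Dendrites worry me less, since few should cross grooves that long by day 10.

The harder problem is what a punctum means for this particular protein. PLA only reports that a calnexin epitope lies within a few tens of nanometres of puromycin. Calnexin is an abundant chaperone that sits beside the translocon and binds nascent glycoproteins. Old calnexin, made in the soma, could therefore give puncta whenever an axon translates some other protein at its ER. Anisomycin would abolish that signal too, and the single-antibody chambers would be clean. The knockdown validation shows that the antibody recognises calnexin, but says nothing about the molecule's age. I can't predict how much signal would arise this way, but every proposed control could pass with no axonal calnexin synthesis at all.

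I need a comparison in which calnexin protein remains while its synthesis stops. Because the protein is long-lived, a brief knockdown should provide that, whereas a prolonged one would remove both sources of signal. The window is uncertain, but finding it costs no PLA reagent.

I'll restrict puromycin to the axonal side, keeping the somatic reservoirs fuller, and add an acute calnexin siRNA arm, timed in spare devices at around 24 to 48 hours so that axonal message has fallen while axonal calnexin staining and overall puromycin labelling hold steady. Each culture will supply two control-siRNA chambers, two knockdown chambers, one anisomycin chamber and one single-antibody chamber, alternating the omitted antibody. If blind counts fall consistently across the three cultures with the protein preserved, I'll read that as axonal synthesis. If they persist, I can't attribute them to new calnexin.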